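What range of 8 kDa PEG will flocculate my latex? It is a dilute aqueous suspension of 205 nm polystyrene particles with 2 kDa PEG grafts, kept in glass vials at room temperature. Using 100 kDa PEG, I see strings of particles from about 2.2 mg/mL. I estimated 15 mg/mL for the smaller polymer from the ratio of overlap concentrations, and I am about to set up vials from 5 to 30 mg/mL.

Center your series near 100 mg/mL. Such latex needs about 40–50 times as much short PEG by mass as 100 kDa PEG, which puts your onset around 90–110 mg/mL. Overlap scaling falls roughly sixfold short, perhaps because small coils penetrate the grafts, so every planned vial would probably remain dispersed. From a 300 mg/mL stock, prepare 0, 40, 60, 80, 100, 125 and 150 mg/mL. Expect quick sedimentation instead of strings. The multiplier is a rough guide with little evidence behind it, so refine around the first vial that separates.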